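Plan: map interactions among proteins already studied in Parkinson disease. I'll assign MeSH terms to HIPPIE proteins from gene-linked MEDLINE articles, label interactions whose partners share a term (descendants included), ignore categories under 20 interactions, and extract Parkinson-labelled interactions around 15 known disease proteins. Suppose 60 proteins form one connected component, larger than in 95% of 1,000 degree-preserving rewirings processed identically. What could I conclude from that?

Let's follow what each step does besides its intended job. Assigning MeSH terms labels proteins that were studied in Parkinson disease, whether or not they cause it. Including descendants broadens that label slightly, and the 20-interaction cutoff is irrelevant to a category connecting 60 proteins.

Requiring both partners to carry the label discards real disease proteins that nobody has studied in this context. That could be a substantial loss in a discovery screen, but we set out to map proteins already studied, so it leaves our answer intact.

Extracting around 15 known proteins favours hubs and connectedness. Our rewirings preserve degree and undergo the same extraction, so they share that advantage, and hubs alone are an unlikely explanation.

Rewiring does not preserve research history, however. One Parkinson paper can supply both an interaction and its partners' labels, and researchers preferentially test disease proteins against each other. This could plausibly account for much of an excess at the 5% level. It limits any biological claim, although those reported interactions still belong on our map.

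We can conclude that these 60 Parkinson-studied proteins form a connected network of reported interactions around the seeds, larger than their degrees alone would predict, at an empirical p of about 0.05 or less. That meets the stated aim. It does not establish completeness, causal roles or an independently discovered disease module. For that last claim, we would need the excess to persist using only interactions from systematic screens unrelated to the labelling papers.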